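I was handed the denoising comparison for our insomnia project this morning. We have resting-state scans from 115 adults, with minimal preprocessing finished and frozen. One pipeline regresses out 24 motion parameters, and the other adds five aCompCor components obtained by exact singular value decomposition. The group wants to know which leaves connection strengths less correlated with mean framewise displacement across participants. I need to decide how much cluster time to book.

Is one pass enough? It wouldn't be with ICA-AROMA, whose random start shifts even the cohort's motion correlations, especially with DiCER afterward. Then I would repeat everything from the ICA onward about ten times and report the mean and range. But motion regression and an exact decomposition give the same residuals whenever the inputs are the same, and ours are frozen. I'll book one run per pipeline, compare the signed mean and median absolute correlations across edges, and assess the difference with a paired participant bootstrap.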